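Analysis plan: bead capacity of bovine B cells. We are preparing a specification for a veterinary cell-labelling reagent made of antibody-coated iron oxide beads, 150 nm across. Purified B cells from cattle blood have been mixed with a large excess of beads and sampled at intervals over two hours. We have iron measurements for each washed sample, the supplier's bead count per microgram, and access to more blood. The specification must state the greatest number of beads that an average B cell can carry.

The primary endpoint will be the load at which another incubation with fresh beads adds nothing. We will fit the existing time course to b(t) = A(1 − exp(−kt)), but report A only as an apparent plateau at that dose. Even an excellent fit can give half or a third of capacity. A possible reason is that only a minority of beads bind well, and these run out while most beads remain free.

The procedure will be as follows.

1. We will prepare parallel tubes for one to five rounds, each holding a million cells in 100 µL of cold PBS with BSA.
2. Each tube will receive 100,000 beads per cell, calculated from this product's count per microgram, and spend 30 minutes at 4°C with gentle mixing every 10 minutes.
3. Between rounds, we will spin at 300 × g for 10 minutes, discard the supernatant, resuspend, and add the same dose of unused beads.
4. Finished samples will be washed twice by centrifugation and assayed for iron against bead standards containing cells.
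5. Antigen-negative cells will follow the same schedule, since accumulating nonspecific binding could pass for further loading.
6. We will plot beads per cell against round and report capacity where the signal above that control stops increasing. We provisionally expect this by round three. A continuing rise at round five will make the result a lower bound, while no gain after round one will confirm the original plateau.

The packing estimate, 0.91 × 4R²/r² for cell radius R and bead radius r, will serve only as a rough ceiling because reasonable assumptions move it severalfold.

Support for this approach is limited to human cells and one supplier's beads, and additional rounds also add dose and time. We will therefore include a single incubation matched to the three-round sample for both.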